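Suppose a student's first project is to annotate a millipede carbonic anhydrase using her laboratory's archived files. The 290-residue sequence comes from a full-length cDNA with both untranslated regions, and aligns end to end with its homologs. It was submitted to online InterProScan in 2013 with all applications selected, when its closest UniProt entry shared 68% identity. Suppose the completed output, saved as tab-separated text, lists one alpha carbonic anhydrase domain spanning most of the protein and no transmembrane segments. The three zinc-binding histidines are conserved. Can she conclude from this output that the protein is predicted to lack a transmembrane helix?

I need to know whether silence in this file represents a negative prediction. Tab-separated InterProScan output lists only hits, so a predictor that found nothing leaves no row. As I remember it, the online service in 2013 included TMHMM, with Phobius also available in the newer version, and their hits appeared in the text output even without an InterPro accession. All applications were selected and the job completed, so a predicted helix should have been listed.

Could the service have returned stored matches without running the predictor? That shortcut requires an identical sequence, and the nearest UniProt entry was only 68% identical, or roughly 90 residues different. I would therefore expect a fresh calculation. The divergence doesn't weaken the prediction either, because TMHMM works from the sequence's own composition and needs no close homolog.

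A truncated sequence could have lost a terminal anchor, but this cDNA has both untranslated regions and the protein aligns end to end with its homologs. The length also fits. An alpha carbonic anhydrase domain takes about 260 residues, leaving around 30 between the two ends. A membrane-spanning helix needs about 20, so one could just fit, but it would dominate that remainder and was there for the predictor to examine. The conserved histidines support the family assignment without telling me anything about topology.

Secretion or attachment through a lipid anchor is a separate matter, which would need attention if she called the protein cytosolic or soluble. Her claim is only that no transmembrane helix is predicted.

Although I am relying on my memory of the 2013 application list, I see little risk that the missing row conceals a skipped analysis. She can go ahead and annotate the protein as predicted to lack a transmembrane helix, attributing that to the archived run.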